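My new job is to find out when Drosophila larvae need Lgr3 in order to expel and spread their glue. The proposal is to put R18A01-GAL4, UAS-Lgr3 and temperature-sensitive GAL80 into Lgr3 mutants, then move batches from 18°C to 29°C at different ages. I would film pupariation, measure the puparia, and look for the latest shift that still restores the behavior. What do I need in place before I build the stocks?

Each point on a timing curve comes from counting animals that spread glue, so anything else that stops the behavior will look like receptor supplied at the wrong time. My driver is such a thing. R18A01 is an enhancer fragment from Lgr3 itself, and R18A01-GAL4 abolishes spreading in some otherwise normal larvae. Their puparia look fine, so good shape rescue would falsely reassure me.

I can't assume GAL80 protects me, since it's unknown whether the harm needs the activator or just the extra DNA.

First, then, I'll film driver-only larvae with intact Lgr3 beside their driver-free siblings at both temperatures, scoring shape and spreading separately. Extra failures in carriers mean interference.

That only detects the trouble. To escape it I need R48H10-GAL4, an unrelated driver that shares six thoracic Lgr3-positive neurons with R18A01 and fully rescues both traits. I'll give it the same sibling test and confirm rescue with continuous expression under my conditions. Once it passes, I'll run the shifts with R48H10-GAL4 and keep R18A01 out of those stocks.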